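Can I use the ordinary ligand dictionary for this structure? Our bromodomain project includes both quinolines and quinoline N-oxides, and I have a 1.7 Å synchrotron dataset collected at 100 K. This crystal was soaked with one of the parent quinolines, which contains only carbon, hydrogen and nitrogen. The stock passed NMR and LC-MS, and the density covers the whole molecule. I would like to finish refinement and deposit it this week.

Yes, go ahead. Connectivity needs special attention when the soaked compound is a quinoline N-oxide, because its oxygen can shift from nitrogen to a ring carbon, apparently during data collection, however pure the stock was. Your crystal received the parent quinoline, which has no oxygen to shift. There is therefore no reason to refine a competing quinolone model. Generate restraints from the synthesized structure, fit it into the difference density, check the pose and contacts as you normally would, and deposit it as the compound you added.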